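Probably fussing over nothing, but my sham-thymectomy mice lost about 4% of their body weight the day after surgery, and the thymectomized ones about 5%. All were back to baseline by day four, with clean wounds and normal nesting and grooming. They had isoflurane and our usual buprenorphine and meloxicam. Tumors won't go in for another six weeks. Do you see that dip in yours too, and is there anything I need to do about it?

A 4 to 5% dip is normal after this surgery, and you don't need to change anything. Mice eat and drink less after anesthesia, and buprenorphine also suppresses appetite. Similar losses in the shams and recovery by day four fit that, and it won't affect tumors six weeks later.

Moist chow or gel on the cage floor can soften the dip next time, especially if introduced a couple of days before surgery. I'd only call the vet for continuing loss, weight approaching your protocol limit, labored breathing, hunching or an opening wound.

Take a fresh baseline weight before implantation, and check for thymic remnants at necropsy so you know which thymectomies were complete.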